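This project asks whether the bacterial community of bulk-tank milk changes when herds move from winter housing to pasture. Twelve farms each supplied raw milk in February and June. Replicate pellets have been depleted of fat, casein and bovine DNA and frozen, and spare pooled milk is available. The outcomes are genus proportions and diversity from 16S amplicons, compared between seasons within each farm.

The customary workflow beats pellets hard and accepts any extract that amplifies well, but good yield can conceal reduced Staphylococcus, Streptococcus and Shannon diversity.

**Extraction.** Pellets in 450 µL PowerFood MBL will receive 100 U mutanolysin and lysozyme, fixed by our choice at 25 µg/mL final (37 °C), then 10 µL of 12.5 mg/mL proteinase K (55 °C). Each digestion will last 30 minutes at 350 rpm. Heating at 70 °C for 10 minutes will precede beating and column purification.

**Calibration.** Because force does not guarantee accuracy, digested whole-cell mocks containing staphylococci, streptococci, Corynebacterium and Gram-negatives will undergo either 10 seconds at 4 m/s or six 30-second runs at 6.5 m/s. We will adopt the setting nearest the known composition.

**Verification.** Findings differ among laboratories, so pooled milk will be extracted in replicate with and without digestion. Digestion stays unless differences in genus proportions, generalized UniFrac and diversity remain within replicate variation.

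**Analysis.** Using the fewest reliable PCR cycles, we will estimate paired seasonal changes in taxon proportions, p, and effective Shannon diversity, exp(−Σ p ln p).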